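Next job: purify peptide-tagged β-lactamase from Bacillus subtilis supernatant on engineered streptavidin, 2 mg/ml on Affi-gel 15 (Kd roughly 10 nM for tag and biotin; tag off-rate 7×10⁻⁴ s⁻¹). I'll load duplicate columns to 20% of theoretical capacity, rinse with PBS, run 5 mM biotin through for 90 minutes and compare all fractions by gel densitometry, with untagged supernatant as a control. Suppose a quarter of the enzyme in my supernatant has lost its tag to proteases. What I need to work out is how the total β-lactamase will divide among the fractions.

The column holds enzyme only through its tag. Streptavidin at 2 mg/ml provides very roughly 100 μM sites, about 10,000 times the Kd, and at 20% loading most remain empty. Tagged enzyme should therefore be captured almost completely, and any that dissociates during the PBS rinse will quickly rebind.

Biotin at 5 mM saturates the free sites and prevents rebinding, so the tag's off-rate controls elution. A rate of 7×10⁻⁴ s⁻¹ gives a half-life of about 16.5 minutes. Could enough stay on the matrix to spoil the balance? Ninety minutes is about 5.5 half-lives, leaving only 2% of the bound enzyme, which is within densitometry error and too little to matter for these runs.

I therefore expect about 25% of the total β-lactamase in the flow-through and early rinse, almost none in the late rinse, about 73% in the pooled biotin fractions and about 2% left on the column. Roughly half the eluted enzyme should emerge in the first 16 minutes. The untagged control should appear entirely in the flow-through and rinse.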